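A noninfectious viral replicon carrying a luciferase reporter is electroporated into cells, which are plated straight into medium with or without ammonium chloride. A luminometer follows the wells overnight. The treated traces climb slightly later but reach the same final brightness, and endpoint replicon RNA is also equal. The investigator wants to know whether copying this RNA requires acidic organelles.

Start from what generates the endpoint. Let RNA grow at rate r(t), in log10 units per hour. A drug added at time s removes a fraction f of that rate. This fraction may depend on both the stage, t, and the time already spent in drug, t − s. In this simple model, at harvest time T:

D(s) = log10(treated/control) = −∫ r(t) f(t, t − s) dt, integrated from s to T.

The experiment supplies only D(0) ≈ 0. If inhibition depended on stage alone, a later start could never inhibit more. But if f fades with exposure, or reflects the shock of addition, it may be negligible by the time r peaks. Adding drug at that peak makes both terms large together. Thus D(0) cannot predict D(s), and s must be varied.

Dose separate wells at plating and at close intervals before, during and after the exponential climb. Give controls matching additions, measure RNA at one endpoint and plot D(s).

Neither mechanism is established, and the reversal's frequency is unknown. Check any dip with bafilomycin, vesicle pH and a translation control. Only a flat plot with confirmed neutralization supports independence from acidity.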